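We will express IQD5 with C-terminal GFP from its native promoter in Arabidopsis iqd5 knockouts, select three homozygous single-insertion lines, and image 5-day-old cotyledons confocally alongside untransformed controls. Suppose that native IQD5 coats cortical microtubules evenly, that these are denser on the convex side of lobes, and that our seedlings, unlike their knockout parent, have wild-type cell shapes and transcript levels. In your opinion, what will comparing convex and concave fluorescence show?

I expect GFP fluorescence to be higher on the convex side of the lobes in all three lines. It should appear as cortical filaments that are more crowded there and sparser on the concave side.

If IQD5 coats microtubules evenly, the amount in any patch of cortex follows the length of microtubule in that patch. Denser microtubules therefore give more signal per unit area, even where bundles are too tight for the confocal to resolve. After background subtraction, the convex-to-concave intensity ratio should roughly follow the ratio of microtubule densities.

Could the GFP tag make the protein go somewhere that native IQD5 does not? To erase or reverse the difference, it would have to largely prevent microtubule binding or redirect the protein to the concave side. Either is hard to reconcile with the fusion restoring wild-type cell shapes when it is the plant's only IQD5. The native promoter and normal transcript levels also make it unlikely that excess protein will swamp the pattern, and three independent lines guard against an odd insertion site. It is reasonable to trust the fusion as a reporter.

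For the comparison, measure mean intensity in equal-sized regions of the outer cortex on either side of each bend, using identical, non-saturating settings and the untransformed seedlings to estimate autofluorescence. Average the paired ratios within each seedling and report each line separately. Overall brightness may vary between lines, but the ratio should be above one in each.

That enrichment will reflect the greater amount of microtubule on the convex side, with the same amount of IQD5 per length of microtubule on both sides.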